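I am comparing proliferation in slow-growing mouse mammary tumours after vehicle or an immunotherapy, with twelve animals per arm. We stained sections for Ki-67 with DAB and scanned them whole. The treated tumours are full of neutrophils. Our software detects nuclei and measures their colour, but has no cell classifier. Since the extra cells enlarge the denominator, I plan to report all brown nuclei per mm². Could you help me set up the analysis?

Look at the neutrophils at high power before running the batch. Your plan assumes that they stay blue, but granulocytes can turn faintly brown without dividing. Each would then add to your count regardless of the denominator. As they are concentrated in the treated arm, they could hide a fall in proliferation or suggest a rise.

If they are unstained, they only dilute the percentage, and an intensity restriction adds little. If they are tan, make the density of strongly stained nuclei your main outcome, as follows.

1. Trace each whole tumour, leaving out necrosis, ulcers, skin appendages, large vessels and lymphoid aggregates.
2. Estimate inflammatory cells per 100 tumour cells. Fewer than 1 is negligible, 1–10 is mild and more than 10 is marked.
3. Sample mean DAB centrally in each nucleus to reduce edge signal.
4. Begin with four bins on a scale from 0 (darkest) to 255: strong under 70, moderate 70–120, weak 120–170 and negative over 170. With OD = log10(255/value), strong is above about 0.56, but check your program's scale.
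5. Calibrate on treated tumours, which is the step that matters most. Move the strong boundary until cells with segmented neutrophil nuclei are excluded and plainly labelled carcinoma nuclei are retained. Check staining and scanning consistency, then use identical settings for both arms.
6. Export strong nuclei / tumour area in mm², along with each bin's count and percent positive. The strong bin misses some truly cycling cells.
7. Review overlays in infiltrated regions and compare with blinded manual counts. Flag markedly inflamed tumours as unreliable and rerun without them.

That last exclusion may remove most of your treated arm. In addition, this approach comes from canine mast cell tumours and is not proven to isolate tumour cells even there. Confirm any treatment effect by double labelling for Ki-67 and a suitable cytokeratin.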